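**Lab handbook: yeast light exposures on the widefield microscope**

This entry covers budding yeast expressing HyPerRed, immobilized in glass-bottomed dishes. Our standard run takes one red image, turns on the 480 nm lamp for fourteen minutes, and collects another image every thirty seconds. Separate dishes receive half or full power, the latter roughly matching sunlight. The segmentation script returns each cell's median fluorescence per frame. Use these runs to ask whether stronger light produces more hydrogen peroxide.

1. **Run the HyPerRed-C199S strain at both powers with identical acquisition.** It ignores peroxide, so it reveals how much fluorescence the blue lamp bleaches away.
2. **Keep runs in which the sensor dims.** Bleaching can overwhelm oxidation, leaving about two level minutes followed by steady loss. Full power should fall faster even when it makes more peroxide. The timing is thinly documented, so note what our microscope gives.
3. **Divide every cell's readings by its first, pre-lamp reading.** This removes differences in expression.
4. **Divide each normalized sensor reading by the normalized C199S mean for that frame and power.** Peroxide only lessens the decline, and this turns the gap into a ratio above 1. Fitting a decay to the sensor itself would erase signal.
5. **Show the mean ratio, its uncertainty and both uncorrected curves.** Readers need all of them because the ratio is relative and assumes equal bleaching.
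6. **Test sensor against control on the values from step 3.** This preserves the variation in both groups. Use Mann–Whitney for skewed data.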